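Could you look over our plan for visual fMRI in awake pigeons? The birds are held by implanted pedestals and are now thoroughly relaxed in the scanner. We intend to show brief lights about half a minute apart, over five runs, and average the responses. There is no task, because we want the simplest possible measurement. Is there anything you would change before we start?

Give them a reason to stay awake. Relaxed pigeons doze in darkness, which should shrink your average, though by how much is unknown. With ethical approval, withhold water the previous night, then offer about 0.2 ml for 1 s during every light, requiring nothing in return. Restore water afterward.

With the pedestal rigid and the lower jaw free, drinking causes negligible head motion. Manage reward activity by recording jaw movements and confining analysis to the entopallium. Report the result as light plus water, and if drinking stops, look for sleep or satiety.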